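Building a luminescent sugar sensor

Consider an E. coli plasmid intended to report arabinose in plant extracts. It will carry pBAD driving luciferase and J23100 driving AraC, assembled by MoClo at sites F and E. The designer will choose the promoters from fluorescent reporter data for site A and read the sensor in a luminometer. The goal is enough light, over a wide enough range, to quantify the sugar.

Screen a spacer for each promoter before assembly. Insert 36 random bases between its upstream four-base scar and the promoter, test about 200 fluorescent reporter clones against a target, and retest and sequence matches. Assay pBAD with AraC, induced and uninduced.

Site A data alone can mislead, since changing scars can shift these promoters more than tenfold. Why remains uncertain. The effect and remedy are established with fluorescent reporters and an inverter on E. coli plasmids, so with luciferase they need checking. Build with the screened parts, then calibrate the finished sensor itself.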